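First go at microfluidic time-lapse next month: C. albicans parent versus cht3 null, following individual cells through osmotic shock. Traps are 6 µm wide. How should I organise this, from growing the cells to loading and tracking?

Plan around the cht3 null's separation defect, because its chains and clusters may clog 6 µm traps or never enter them. It clusters in YPD broth but can separate normally on nutrient-poor Winge agar, so try loading from plates. Parent yeast cells, about 4 to 6 µm across, should fit. Do a loading trial with both strains now, while there's time to change chips.

- Grow both on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for 14 hours, then wash straight into PBS with no broth step. Separation isn't guaranteed, so check for mostly singles and budding pairs.
- If you need log-phase liquid cultures, grow overnights at 30°C, dilute to OD 0.1 in synthetic complete medium, and harvest at about 0.5. Sonicate both strains identically in short, gentle pulses, check viability, and pass through a roughly 10 µm strainer. Septa may hold, and straining selects the null's smallest units, so record sizes before and after.
- Run the chip at 30°C in filtered synthetic complete. This medium has low fluorescence, and staying cool and acidic discourages hyphae.
- Prime with degassed medium, coating with BSA if cells stick. Load about 1 to 5 million cells per ml at low pressure, with strains in separate channels, and stop at about half occupancy.
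- Allow 60 minutes of recovery in flow, then switch to the same medium with 1 M sorbitol. Use 0.5 to 1 M NaCl if you also want ionic stress. Include a mock switch, and use a fluorescent tracer to time arrival.
- Image in brightfield at 40 to 60x with hardware autofocus. Take five minutes of baseline, frames every 5 to 10 seconds for the first few minutes of shock, then every 2 to 3 minutes for two hours. The fast phase limits you to a few positions.
- Segment with YeaZ or Cellpose and link with TrackMate. Normalise each cell's size to its baseline, and aim for 50 cells per strain on each of three days, treating days as replicates. Report the preculture, since it may affect the wall and shock response.

Shrunken cells can slip out of traps, so keep flow steady through the switch. New daughters may stay joined once the null grows in the chip. Attached cells may also share cytoplasm until septation, so measure mother and bud together until then.

If the null still clogs, use a shallow monolayer chamber or a wide channel coated with concanavalin A for both strains. Either accommodates clusters and avoids the size selection.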